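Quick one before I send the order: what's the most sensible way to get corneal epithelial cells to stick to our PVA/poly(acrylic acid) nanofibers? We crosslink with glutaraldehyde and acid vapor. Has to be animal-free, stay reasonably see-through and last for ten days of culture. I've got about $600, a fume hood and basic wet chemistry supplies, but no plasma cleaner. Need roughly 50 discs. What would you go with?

For ten days, I'd couple a synthetic RGD peptide to the acrylic acid groups using EDC/NHS. Order about 10 mg with a spacer and free amine, plus EDC, NHS and MES. That should fit $600, but check the peptide quote.

Wash the discs, quench with glycine and rinse well. Activate for 20 minutes in fresh 50 mM EDC/25 mM NHS in MES, pH 5.5. Rinse quickly, add peptide at 0.2 to 0.5 mg/mL in PBS overnight, then wash. At 200 µL each, 50 discs need at most 5 mg.

For fresh mats, a cheaper option is blending in 100 µg/mL peptide. After HCl curing, soak directly in 1 M NaOH (corrosive) for 12 hours, since washing first leaches the peptide. Then quench and wash with medium until its pH holds. Ten-day retention is uncertain, so pilot the full culture.

Spin thin for transparency, and test a few wet discs for clarity and attachment first. If RGD isn't enough, couple recombinant laminin-511 fragment, which suits primary limbal cells but costs more. Check that its production meets your animal-free requirement.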